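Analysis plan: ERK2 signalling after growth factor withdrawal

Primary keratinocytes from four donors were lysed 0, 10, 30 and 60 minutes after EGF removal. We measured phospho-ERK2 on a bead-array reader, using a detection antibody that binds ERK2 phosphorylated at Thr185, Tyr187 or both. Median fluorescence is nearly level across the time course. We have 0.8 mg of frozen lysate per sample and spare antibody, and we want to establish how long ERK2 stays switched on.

The detection antibody accepts either phosphate, whereas full ERK2 activity needs both. A molecule that loses one still lights up its bead, so level fluorescence could conceal a falling double form and a rising single form. We will test this possibility by separating them by mass.

We will digest 150 µg per sample with a protease that keeps the sites together and the epitope intact. Each digest will receive identical amounts of heavy synthetic standards for the single form, the double form and an unmodified ERK2 peptide. After desalting, we will capture the phosphopeptides with the detection antibody coupled to magnetic beads, and capture the unmodified peptide separately. MALDI mass spectrometry will resolve the forms, which lie 79.97 Da apart.

Each endogenous/standard ratio will be divided by its time-zero value, then by the total ERK2 fold change. We will plot the forms separately and judge persistence from the double form, using replicate captures to estimate noise. Peak heights will not be read as occupancy, and locating a lone phosphate will require MS/MS.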